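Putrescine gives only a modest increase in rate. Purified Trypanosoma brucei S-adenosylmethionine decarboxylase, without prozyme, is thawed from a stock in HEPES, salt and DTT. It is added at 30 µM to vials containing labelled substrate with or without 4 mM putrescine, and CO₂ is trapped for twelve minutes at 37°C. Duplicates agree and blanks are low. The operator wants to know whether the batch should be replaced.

Likely cause: The enzyme first met putrescine when the reaction began. Its activation appears to be slow even at millimolar concentrations, so twelve minutes may sample mostly unactivated enzyme. Duplicates share this error, and even the last part of the progress curve may be too shallow.

Remedy: Keep the batch and change the order of additions.

1. Mix enzyme with 4 mM putrescine in one set of vials and with buffer in the other, leaving out substrate.
2. Cap both sets and hold them at 37°C for two hours.
3. Start with a little prewarmed labelled substrate, keeping the putrescine concentration unchanged. Seal at once with the trap fitted.
4. Quench with acid within the linear range, subtract blanks, and divide the stimulated rate by the basal rate.

If you titrate substrate, expect kcat/Km to rise roughly twentyfold.

If doubt remains: Two hours reportedly gives full stimulation without altering basal activity, but the minimum wait is unknown. Assay both sets after 0, 30, 60, 120 and 180 minutes. Look for a stimulated plateau and a steady control, since a decaying control exaggerates stimulation.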